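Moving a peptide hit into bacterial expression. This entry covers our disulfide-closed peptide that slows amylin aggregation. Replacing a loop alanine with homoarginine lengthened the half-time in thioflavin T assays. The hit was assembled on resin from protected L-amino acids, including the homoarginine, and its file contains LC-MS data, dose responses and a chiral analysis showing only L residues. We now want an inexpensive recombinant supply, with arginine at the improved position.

A hasty assessment would reject the arginine version on the grounds that gains from chemically made residues cannot be trusted to survive encoding. That worry belongs to residues made by thiol addition to dehydroalanine. There, the alpha carbon loses its configuration and the product is a D/L mixture, so the activity may come from a form that cells cannot translate. Our homoarginine went in as an L building block and stayed L. Treat the change as an ordinary conservative substitution.

1. Order the gene with arginine at the homoarginine position. Arginine keeps the guanidinium group and the backbone configuration, which makes it the sensible first choice.
2. Design the fusion so that cleavage leaves the same ends as the synthetic hit wherever possible. Extra residues or different terminal charges can alter a short peptide's activity.
3. Express a small batch, remove the tag, close the disulfide and purify the monomer. Check it by LC-MS, because truncated or disulfide-linked material would distort the assay.
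4. Measure the concentrations of the recombinant peptide, the synthetic hit and the alanine parent by the same technique. Otherwise, a concentration error can look like a change in potency.
5. Run the three in one dilution series with a single amylin preparation. Arginine is one methylene shorter than homoarginine, so it needs the confirmation that any new analogue would get, and sharing the amylin removes a large source of variation.
6. Scale up expression if the potency meets the project's needs. Keep some synthetic hit as a reference so that later batches can be judged against it.

There is no need to separate epimers or to take the arginine peptide through a mock modification. The hit never passed through dehydroalanine, so those experiments would have nothing to explain.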